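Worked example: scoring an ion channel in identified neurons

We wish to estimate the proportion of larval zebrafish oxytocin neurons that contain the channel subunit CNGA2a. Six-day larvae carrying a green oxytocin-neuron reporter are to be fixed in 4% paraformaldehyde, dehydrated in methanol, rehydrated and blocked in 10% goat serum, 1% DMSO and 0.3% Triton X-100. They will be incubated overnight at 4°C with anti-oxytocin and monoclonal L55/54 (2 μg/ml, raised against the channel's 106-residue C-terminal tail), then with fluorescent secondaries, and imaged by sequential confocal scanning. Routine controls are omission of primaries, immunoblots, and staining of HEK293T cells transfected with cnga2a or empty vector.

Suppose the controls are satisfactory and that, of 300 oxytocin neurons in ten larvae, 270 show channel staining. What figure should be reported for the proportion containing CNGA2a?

The arithmetic gives 270/300, or 90%, but equating staining with CNGA2a requires the antibody to be specific within these particular fixed cells.

Oxytocin neurons pack their secretory granules with very high concentrations of peptide and neurophysin, whereas a channel is usually scarce. Even weak cross-reactivity with that fixed cargo could outweigh true channel staining and label nearly every neuron. The possible error is therefore as large as the whole result.

The controls do not address this. Omitting primaries tests the secondaries and background fluorescence. Transfected HEK293T cells show that the antibody can recognise CNGA2a, but they lack oxytocin granules. Immunoblots test denatured proteins, and a nine-residue peptide would ordinarily run off the gel. All could be satisfactory while the neuronal signal came from something else.

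The defensible report is that 90% of oxytocin neurons were L55/54-immunoreactive, with the proportion containing CNGA2a undetermined. Establishing that proportion requires showing that staining disappears in cnga2a mutants lacking the epitope, allowing for its paralogue. Close overlap with oxytocin granules would heighten suspicion, and persistence in channel mutants together with loss in oxytocin mutants would point to cross-reaction with the neurons' secretory product.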